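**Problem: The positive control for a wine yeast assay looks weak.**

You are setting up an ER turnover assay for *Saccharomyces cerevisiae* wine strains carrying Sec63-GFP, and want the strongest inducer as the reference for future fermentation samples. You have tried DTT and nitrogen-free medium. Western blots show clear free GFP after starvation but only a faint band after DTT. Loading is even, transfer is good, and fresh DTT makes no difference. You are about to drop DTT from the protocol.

Image how much reporter reaches the vacuole before rejecting either treatment. GFP fluoresces whether or not it has been cut from Sec63, whereas the free GFP band requires working vacuolar proteases. In this species, 8 mM DTT blocks their activity. A vacuole can therefore hold plenty of ER while the blot shows little, and the stronger inducer may appear weaker.

1. Add a vacuole lumen marker, such as mCherry-tagged carboxypeptidase Y, to the reporter strain.
2. Split one culture into untreated, 10 mM DTT and nitrogen-free portions. Sample all three together, beginning at 12 hours.
3. Image both channels with fixed settings. Outline each cell, and use the marker to outline its vacuole.
4. Correct for background and calculate vacuolar GFP / whole-cell GFP. Subtract the untreated ratio from each treated ratio.
5. Rank the treatments on this increase. The ratio has not been validated and varies with vacuolar pH, so check close calls by looking for ER inside vacuoles by electron microscopy.
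6. Blot matching samples, including an autophagy-null strain, and record the result separately as processing. Expect starvation-induced turnover to need Atg7, but do not demand Atg dependence under DTT.
7. If DTT gives greater delivery with less free GFP, suspect impaired degradation. It may then suit an imaging assay while remaining a poor positive control for blots.

**Fixes that will not work:** Tagging another ER protein or renormalizing the lanes leaves the dependence on proteases intact, and no established correction factor exists. Counting cargo-filled autophagosomes in a fusion mutant is useful in fission yeast, but would shortchange DTT here. In *S. cerevisiae*, DTT produces ER whorls that enter the vacuole directly, even without Atg1, Atg7, Atg8 or Atg16.

DTT will not necessarily come out ahead, so repeat the imaging whenever you change the dose or duration.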